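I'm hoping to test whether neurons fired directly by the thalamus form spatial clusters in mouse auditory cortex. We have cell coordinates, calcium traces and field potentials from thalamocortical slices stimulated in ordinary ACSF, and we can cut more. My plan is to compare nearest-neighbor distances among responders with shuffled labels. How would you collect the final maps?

The usual choice is a stimulus too weak to trigger network bursts (UP states), but direct spikes often need more current than bursts do, leaving you almost nothing to cluster. Instead, choose a current that dependably triggers UP states in ordinary ACSF and none with 4 mM CaCl₂ and 4.2 mM MgCl₂ (omit phosphate and sulfate). Check that the early field potential holds steady, then collect your maps in that high-divalent solution, accepting that it may hide some targets. This threshold order is only lightly documented, so verify it by varying the current.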